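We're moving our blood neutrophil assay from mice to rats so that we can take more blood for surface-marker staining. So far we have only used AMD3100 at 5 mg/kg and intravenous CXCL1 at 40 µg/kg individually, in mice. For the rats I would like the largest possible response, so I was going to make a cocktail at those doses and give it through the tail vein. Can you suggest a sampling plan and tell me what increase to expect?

Please drop the cocktail. In mice, those two doses given simultaneously can be quickly lethal, even in wild-type animals, although each is tolerated alone. They appear to be tolerated when AMD3100 leads by 20 minutes. The basis for this is slight, comes mainly from irradiated mice with transplanted marrow, and is mixed across labs. I can't tell you that either the danger or the protection carries over to rats, so you will need to check, but waiting costs very little.

1. Agree on rat doses, routes and humane endpoints with your veterinarian. Confirm that each agent is tolerated individually, since mouse doses may not transfer.
2. Prepare separate syringes. Give AMD3100, let a full 20 minutes pass, and only then inject CXCL1 intravenously. Don't assume that a shorter pause or the reverse sequence is equivalent.
3. Try this in a few rats, one at a time, watching continuously after CXCL1. If you see labored breathing, collapse or other distress, apply your endpoints and stop. Reconsider dose, route and interval before treating another animal.
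4. In the main experiment, include vehicle and both single-agent groups. Give every rat two injections at the same spacing, using vehicle to fill the gaps, and time everything from the second.
5. Take a small pretreatment sample, then sample at one, two and three hours to find the peak. Save the larger staining bleed for when you know that time.
6. Work out fold mobilization by dividing each absolute neutrophil count by the same rat's starting count. Keep the absolute values in your report, because low starting counts exaggerate the rise.

For a provisional guide, mice reach about eight times baseline with one agent and 10 to 14 times with the spaced pair, which is roughly additive. Dilute combination samples about twice as much at first, then adjust. Adopt the pair only if your rats remain well and their counts beat both single agents.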